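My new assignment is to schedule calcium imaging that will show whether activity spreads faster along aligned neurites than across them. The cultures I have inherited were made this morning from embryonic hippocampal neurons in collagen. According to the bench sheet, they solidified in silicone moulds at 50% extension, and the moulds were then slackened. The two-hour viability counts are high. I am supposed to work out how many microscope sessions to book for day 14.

I cannot book around these gels, because there may be no network to record. Slackening the mould after the collagen solidifies can kill most neurons within three days, despite high early counts. I will make replacements and release them as fibrils first form, about five minutes after loading at room temperature, then finish gelation for 30 minutes at 37 °C. At that stage, the same strain aligns collagen and spares cells. The evidence for delayed death is only qualitative, so bookings will await day 3 live/dead and metabolic checks against unstretched controls.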